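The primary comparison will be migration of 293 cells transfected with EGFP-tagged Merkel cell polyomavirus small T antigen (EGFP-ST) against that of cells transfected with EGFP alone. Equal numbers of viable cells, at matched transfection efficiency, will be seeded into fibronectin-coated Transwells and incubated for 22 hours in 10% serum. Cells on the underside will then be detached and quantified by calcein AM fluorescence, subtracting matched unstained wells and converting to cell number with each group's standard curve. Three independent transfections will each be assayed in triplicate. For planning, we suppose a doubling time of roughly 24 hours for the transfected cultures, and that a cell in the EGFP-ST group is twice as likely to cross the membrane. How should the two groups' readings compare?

A calcein Transwell assay counts living cells recovered from the underside of the membrane. It works most simply with non-fluorescent cells that stain equally and divide little during the incubation. These transfected 293 cells are green and proliferating, so both departures need sizing.

With a 24-hour doubling time, cell numbers rise about 1.9-fold in 22 hours. Shared growth multiplies both readings and cancels in the ratio, but ST could accelerate division. To produce a twofold difference through growth alone, the ST cells would need one whole extra doubling during the assay, which means a doubling time of about 11.5 hours. That is implausible for an already transformed line in 10% serum and conflicts with the supposed growth rate. A more credible shift from 24 to 20 hours would inflate the ratio by only about 13%.

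EGFP emits in the same channel as calcein, and free EGFP may be brighter than the fusion. However, calcein staining is usually much stronger, and the matched unstained wells remove the EGFP contribution. Any effect of ST on cell size, esterase activity or dye retention is absorbed by using each group's own standard curve.

The EGFP-ST wells should therefore give about twice as many cells on the underside as the EGFP wells, after subtraction and conversion. Raw fluorescence need not differ by exactly that factor, and the absolute counts will include daughters of cells that crossed. The ratio can reasonably be read as increased migration across the fibronectin-coated membrane, with proliferation making at most a small contribution.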